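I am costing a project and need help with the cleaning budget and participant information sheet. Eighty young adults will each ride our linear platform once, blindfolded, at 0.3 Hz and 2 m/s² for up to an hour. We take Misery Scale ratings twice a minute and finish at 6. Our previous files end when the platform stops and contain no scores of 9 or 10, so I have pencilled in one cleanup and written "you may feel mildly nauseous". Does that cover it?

Files like yours arise when the same rating ends both the motion and the recording. Anyone who vomits moments later is still saved as a 6. The scale orders symptoms without timing them, and mild nausea can become retching or vomiting within 30 seconds, so your files cannot justify one cleanup.

1. Decide whether vomiting is tolerable, since this matters most. If it is not, finish at the first rating of 5 or higher, or at 4 if avoidance outweighs data. Both are untested precautions. Have riders announce changes immediately, because the whole escalation can fit between prompts.

2. If you retain 6, calculate cases as participants multiplied by risk. Expect most riders to reach the cutoff. Roughly a quarter of people may retch or vomit over repeated sessions, and a reasonable single-session planning range is 6–25%. For 80 riders, that means about 5–20 cases. Fund supplies and downtime for 20.

3. Rewrite the sheet to say: "Nausea is likely. We are planning for as many as one in four people to retch or vomit, even though we stop at mild nausea."

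4. Never prolong a ride because its trend looks calm. Standard accumulation models settle towards a plateau and miss sudden rises. Fit MISC = a·t^b to each rider's scores over time t. An exponent above 1 signals acceleration, where those forecasts are worst, but a smaller one does not establish safety.

5. If you finish earlier, summarise steadily rising responses as final score divided by exposure time. Model fits ending at 3 can still indicate susceptibility, whereas those ending at 2 tell you little.

6. Pilot with recording continued through recovery, because these rates rest on thin evidence from a narrow population. Count cases per person and per session, and lower the cutoff if needed. Zero cases among n people still allows a risk near 3/n, or 20% for 15 people.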